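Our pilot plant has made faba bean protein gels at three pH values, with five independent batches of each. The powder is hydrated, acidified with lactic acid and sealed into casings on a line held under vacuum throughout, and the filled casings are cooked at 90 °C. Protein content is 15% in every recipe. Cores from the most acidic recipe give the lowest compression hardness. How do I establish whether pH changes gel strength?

Average the cores within each batch first, so that your analysis uses five independent values per pH. Then run a one-way analysis of variance and report Tukey comparisons with confidence intervals.

Softness needs a second explanation when acid thickens an aerated mixture into a weak gel, whose trapped bubbles grow into holes on heating. Your material was under vacuum from hydration to sealing, leaving essentially no air for the acid to trap. You can therefore read a reliable drop in hardness as an effect of acidification on the gel itself.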